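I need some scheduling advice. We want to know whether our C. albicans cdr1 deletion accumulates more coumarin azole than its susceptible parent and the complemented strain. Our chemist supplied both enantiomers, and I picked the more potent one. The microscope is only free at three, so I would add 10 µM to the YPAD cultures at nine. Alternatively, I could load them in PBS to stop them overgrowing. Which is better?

Start later and stay in YPAD. Six hours with a potent azole is a drug treatment, which can increase the probe's own uptake, probably through membrane permeabilization. Your deletion could look brighter simply because it is injured sooner. At 10 µM, saturation could also hide real differences. PBS, though suitable for rhodamine 6G, may leave all three strains unlabeled even if you supply glucose.

Around 10:45, make 1:50 dilutions of your overnights in YPAD and shake at 30 °C. At 12:45, add 1 µM probe. At 14:45, wash and mount in PBS.

Treat the first session as a pilot. Find the lowest dose that clearly stains the parent, and stagger extra cultures to cover one to four hours with each enantiomer. The damage explanation is unproven, but you can see for yourself whether the potent form climbs while the weaker levels off. Schedule the real comparison before that split.

Report background-subtracted cell means averaged across independent days, and back up any pump claim with a separate rhodamine efflux assay.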